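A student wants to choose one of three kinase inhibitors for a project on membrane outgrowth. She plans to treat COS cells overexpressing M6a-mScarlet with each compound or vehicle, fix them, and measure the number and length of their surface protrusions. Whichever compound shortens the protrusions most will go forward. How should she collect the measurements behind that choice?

**Would DiI-C18 give suitable outlines?**
No. It marks fixed M6a tubules incompletely, so missing label could pass for shortening.

**What should she trace?**
She should follow mScarlet, alongside a matched mScarlet membrane control that induces no tubules. NBD-C6-sphingomyelin reaches further into tips if she wants a shared dye. Antibodies must wait until after fixation.

**Can she choose from fixed cells?**
Fixation can shorten or destroy protrusions, so she first compares tag counts and lengths in the same cells, live and fixed, in every group. If either measure drops beyond ordinary variation anywhere, she chooses from live measurements throughout. Otherwise, she uses fixed ones.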